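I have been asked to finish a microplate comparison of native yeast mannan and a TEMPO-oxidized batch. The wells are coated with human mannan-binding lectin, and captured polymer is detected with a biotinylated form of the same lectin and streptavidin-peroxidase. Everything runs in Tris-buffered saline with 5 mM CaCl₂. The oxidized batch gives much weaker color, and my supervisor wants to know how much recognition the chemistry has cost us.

I can't blame the whole gap on the chemistry yet. At 5 mM, this lectin's binding to carboxylated mannan can be understated, even with calcium vastly outnumbering carboxylates. I'll titrate both polymers at 5, 30 and 100 mM calcium, holding each level through capture, washes and detection. For each, I'll divide the oxidized concentration by the native concentration giving equal unsaturated, blank-corrected absorbance. I expect partial recovery from about 30 mM. I'll report the series and compare at the lowest level where the ratio plateaus, since only that gap resists calcium.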